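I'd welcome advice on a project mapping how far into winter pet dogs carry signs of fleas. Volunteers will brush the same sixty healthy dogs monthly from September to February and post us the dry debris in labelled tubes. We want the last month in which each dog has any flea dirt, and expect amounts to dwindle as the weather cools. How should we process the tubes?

Your endpoint is the disappearance of something that fades gradually, so the detection method helps to set the date. As targets thin out, searching for them among other material becomes unreliable, probably because each is so easily passed over. A reaction that makes a broad mark can remain noticeable for longer. Your last positive tubes may hold just one pellet of flea faeces amid the winter mud, and microscopy alone could make the season seem to end early.

Wetted paper shows the blood in those pellets, and reveals sparse dirt from dogs more often than slides do. Use the two together every month. Discard hair and bloody crusts, then halve each tube's contents before anything gets wet. Give one half three drops of water on white blotting paper, wait ten minutes for drying, tap it clean and look for reddish halos. Search the other half in liquid paraffin at ×40, covering the entire coverslip. Either finding makes that month positive. Ask volunteers to note bleeding scratches, which could explain a result seen only on paper.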